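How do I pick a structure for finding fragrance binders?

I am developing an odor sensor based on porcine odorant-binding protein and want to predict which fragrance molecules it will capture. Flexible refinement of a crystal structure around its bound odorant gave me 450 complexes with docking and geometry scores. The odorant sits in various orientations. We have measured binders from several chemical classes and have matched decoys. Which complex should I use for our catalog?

Test one model from each interaction-fingerprint cluster alongside the crystal, and let recovery of known binders decide.

First, normalize your two scores, add them equally, and retain the best 25 or so. For each, mark which residues make which kinds of contact. Cluster these fingerprints hierarchically using 1 − (contacts shared / contacts in either), adjusting a 0.6 cutoff until you have a handful of groups. Take every group's highest-ranked member, including groups of one.

Resist dropping backward odorants. Only the cavity goes into the screen, and an unusual orientation can shape it to accept another fragrance class. Matching the crystal pose offers no assurance of even matching the crystal's performance.

Next, dock binders and decoys, keeping the best of three attempts. At the top 1%, 5%, and 10%, divide each class's recovered fraction by the fraction selected. Favor whichever structure covers the classes your sensor needs.

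I am extrapolating from a few GPCRs, so confirm on binders you held back. If you have too few binders to benchmark, fingerprints alone cannot name a winner.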